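Golgi-Cox staining is meant to reveal whole neurons by steeping brain tissue in metal salts for weeks. Unfixed human tissue that has been frozen, however, digests itself in a warm bath, and shows many more cells if stained on ice. The general point is that a specimen can remain chemically active well into its processing.

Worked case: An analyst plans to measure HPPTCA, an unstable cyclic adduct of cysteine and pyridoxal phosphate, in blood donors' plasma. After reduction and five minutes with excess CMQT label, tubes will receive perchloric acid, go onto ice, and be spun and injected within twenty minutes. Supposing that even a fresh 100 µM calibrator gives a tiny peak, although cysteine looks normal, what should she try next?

Her procedure assumes that one addition ends all reaction, although the reactants remain mixed. As in the brain slab, conversion may continue at a pace set by temperature. It is tempting to blame decay and work colder and faster still. But the conversion here makes the detectable compound, and cutting it short would make the method seem hopelessly insensitive.

HPPTCA takes up the leftover CMQT only after acidification, probably because acid exposes its ring-bound sulfur. Its peak builds for about five hours and then persists for at least 48, with little change in cysteine. She should omit the ice and leave all acidified samples and calibrators at room temperature for five hours before spinning, neither neutralising them nor removing CMQT. Hourly injections of one preparation, with another next day, should confirm the plateau.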